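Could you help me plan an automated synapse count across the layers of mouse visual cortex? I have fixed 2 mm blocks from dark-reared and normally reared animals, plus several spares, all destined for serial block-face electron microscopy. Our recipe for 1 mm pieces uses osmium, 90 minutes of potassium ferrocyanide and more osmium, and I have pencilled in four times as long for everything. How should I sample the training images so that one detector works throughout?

Settle the staining first, because uneven contrast could pass for a difference in synapse density between layers. Quadrupling suits osmium penetration, but ferrocyanide needs its own timing. It can strip osmium from the outside inward, and very long soaks at room temperature can break tissue apart. Keeping 90 minutes, however, risks a gradient.

Labs disagree about the safe duration, although 17–22 hours at room temperature followed by more osmium can work well for 2 mm brain blocks. Adopt a matching validated protocol in its entirety, or use your spares as follows.

1. Confirm that osmium has reached the middle.
2. Give them 1.5, 6, 12, 18 or 24 hours in buffered 2.5% ferrocyanide at room temperature.
3. Finish them identically, including the second osmium bath.
4. Examine edge and core by electron microscopy. A pale or crumbling rim suggests too long, and faint central membranes suggest too short.
5. Use the shortest bath that shows synapses clearly in both places.

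Then draw training images from every layer and both rearing groups, including superficial and deep positions.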